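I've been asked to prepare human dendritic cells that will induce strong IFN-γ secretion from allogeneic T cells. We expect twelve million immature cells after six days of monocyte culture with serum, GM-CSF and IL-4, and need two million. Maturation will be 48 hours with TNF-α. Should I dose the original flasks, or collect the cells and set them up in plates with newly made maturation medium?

Losing cells in the transfer is the obvious fear, but a sixfold surplus makes it irrelevant. What really separates the options is that one keeps the previous step's ingredients. Something essential for making a cell type can become a brake when that cell is asked to change again.

IL-4 behaves this way when the stimulus is TNF-α alone. In the original flasks I should expect less CCR7, CD86 and HLA-DR, more IL-10, and only a half to a third as much IFN-γ from the T cells. I might easily blame the donor pairing, or decide that TNF-α is too feeble.

I'll use the plates, and make sure IL-4 doesn't travel with the cells. A single spin with medium left over the pellet is a poor bet when 1 ng/mL still depresses CCR7. So I'll pool the floating and attached cells, pellet them, and wash three times in 50 mL of RPMI without cytokines. The new medium will be RPMI, 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no IL-4 for the whole 48 hours.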